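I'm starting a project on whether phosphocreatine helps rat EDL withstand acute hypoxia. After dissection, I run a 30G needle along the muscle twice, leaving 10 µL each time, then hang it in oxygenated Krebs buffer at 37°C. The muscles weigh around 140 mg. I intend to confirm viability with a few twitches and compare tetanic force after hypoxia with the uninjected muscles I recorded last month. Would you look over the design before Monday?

You need injected controls. Expect your two needle tracks alone to take away about 30% of maximal specific force, much more than such a fine needle suggests. Against last month's muscles, a helpful treatment could look harmful.

Begin with three groups on the same timetable: untouched, pierced without fluid, and injected with vehicle. Use identical tracks throughout. The untouched group should reproduce your normal force, and both others should land near 0.7 times that, since 20 µL of saline has no apparent cost of its own. There is little evidence behind the exact factor, so trust your own ratio once you have it. If vehicle is much worse than piercing alone, check the solution and volume.

Add tetani at 100–200 Hz to your viability check, as a damaged muscle can still twitch normally.

For the main experiment, divide each muscle's force after hypoxia by its own post-injection baseline, and compare phosphocreatine with vehicle. Give absolute specific force too, so readers can see whether any protection outweighs the cost of delivery.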